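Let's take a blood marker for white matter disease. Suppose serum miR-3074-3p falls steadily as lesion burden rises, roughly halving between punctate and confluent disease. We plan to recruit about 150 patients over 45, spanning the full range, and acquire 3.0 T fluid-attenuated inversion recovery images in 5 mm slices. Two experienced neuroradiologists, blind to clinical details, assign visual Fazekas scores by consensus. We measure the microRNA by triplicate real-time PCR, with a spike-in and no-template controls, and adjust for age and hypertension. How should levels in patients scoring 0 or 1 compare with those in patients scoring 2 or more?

Let's follow the microRNA from the vein to the number. It circulates in vesicles or bound to proteins, which protect it from nucleases. While the blood clots, platelets and any ruptured red cells can add their own microRNAs, and centrifugation removes whatever stays with the clot. Could that erase our difference? We would need handling to track lesion burden, or the added material to swamp the circulating signal. With the same clotting time and spin for everyone, and haemolysed samples excluded, we should mostly get scatter. Our starting assumption also concerns serum, so it already includes ordinary clotting.

Next we extract, reverse transcribe and amplify, losing some material along the way. A spike-in added after lysis tracks those losses, and the no-template controls reveal contamination. A halving is only about one PCR cycle, so is that enough? If the scatter between patients is roughly one to one and a half cycles, two groups of about 75 give us a standard error of roughly 0.2 cycles. The difference should be clear, provided the target amplifies comfortably above the detection limit.

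Finally, we assign each value to an imaging group. Slices of 5 mm can miss small spots, but that mostly exchanges scores of 0 and 1, which we pool anyway. Some patients on the border between 1 and 2 will be misplaced, narrowing the gap slightly, but established confluent disease is hard to miss.

So we expect higher serum miR-3074-3p in patients scoring 0 or 1 than in those scoring 2 or more, by roughly 1.5-fold to twofold depending on the mix of grades. That means amplification about 0.6 to 1 cycle earlier after normalisation. Adjusting for age and hypertension may trim the difference, and individual values will overlap, but the direction should hold.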